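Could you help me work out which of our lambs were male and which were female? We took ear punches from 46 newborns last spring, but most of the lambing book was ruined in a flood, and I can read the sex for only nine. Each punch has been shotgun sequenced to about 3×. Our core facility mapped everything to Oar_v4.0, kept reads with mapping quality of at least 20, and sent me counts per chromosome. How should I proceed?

Your counts are enough. You will compare X coverage with autosomal coverage, and the decision that matters most is to take your cutoffs from the lambs' own clusters.

With your reference and filter, expect females around 0.74 and males around 0.42, although theory says 1.0 and 0.5. Scripts written for humans demand a confidence interval above 0.80 for a female or below 0.60 for a male. They would find your ram lambs and leave most ewe lambs undetermined, and buying more reads would not change that.

1. For each lamb, calculate reads per base on every chromosome. Divide the X figure by each autosome's figure to obtain 26 ratios.
2. Average these to get Rx. Divide their standard deviation by √26 to get SE, and form the interval Rx ± 1.96 × SE.
3. Draw a histogram of Rx for the whole group before calling anything. You should see two distinct peaks. If you see one, rely on known-sex controls, because clustering will divide even a single sex in two.
4. Run k-means with k = 2, and check that the higher centre is about twice the lower. The higher group is female even though it falls short of 1.0.
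5. Set two boundaries in the empty stretch between the groups. Begin by calling XX when the lower confidence bound exceeds 0.65 and XY when the upper bound is under 0.50. Leave the others unassigned.
6. Compare the calls with your nine legible records. This is worth doing because the suggested boundaries have not been independently validated.

A lamb with a narrow interval near 0.74 is an ordinary female, and that value alone gives no reason to suspect contamination or mosaicism. Save those inquiries for lambs that belong to neither group. If the facility changes the reference or filter, set the boundaries afresh.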